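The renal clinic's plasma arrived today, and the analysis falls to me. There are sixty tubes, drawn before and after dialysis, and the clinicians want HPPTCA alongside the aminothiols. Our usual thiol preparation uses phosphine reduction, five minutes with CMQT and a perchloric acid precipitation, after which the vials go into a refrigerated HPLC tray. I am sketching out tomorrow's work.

The step I must change is the move straight into the cold tray. Precipitation looks like the end of the chemistry, yet that is when HPPTCA starts reacting with the remaining CMQT. Presumably the acid frees its sulfur from the ring. Early vials would read low against finished calibrators, while unfinished calibrators would push later patient results up. I could mistake either distortion for biology, since cysteine would hardly move.

For each 50 µL of plasma, I will add the 10 µL of 3 M perchloric acid after labelling, note the time and leave the tube on the bench for five hours. Spiked plasma calibrators get identical treatment. Nothing gets cooled, neutralized or stripped of reagent meanwhile. Then I will spin at 12,000 × g for ten minutes at 4 °C and run overnight with the tray at room temperature, well within the derivative's 48 hours of known stability.

Only one laboratory established this schedule. Today I will inject a pooled preparation every hour, then once more tomorrow, to see where ours levels off.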